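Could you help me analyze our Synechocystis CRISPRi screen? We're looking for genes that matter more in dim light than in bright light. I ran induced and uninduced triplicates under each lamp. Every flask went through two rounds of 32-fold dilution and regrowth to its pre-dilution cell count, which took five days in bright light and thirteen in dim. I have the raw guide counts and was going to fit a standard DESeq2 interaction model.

Your model is the right one. The thing I look for in these comparisons is whether one arm went through more generations. Depletion need not grow in proportion to generations, so unequal arms can produce false hits even after dividing by generation number, and may need their strain doublings aligned by cyclic LOESS. Your two 32-fold regrowths give ten generations under both lamps, so that concern doesn't arise.

Filter out guides that are scarce in the uninduced flasks, then fit ~ light * induction to the unaltered counts. Make bright light and uninduced the reference levels, so a negative interaction means greater depletion in dim light. Test it with lfcThreshold=1 at adjusted P below 0.05, and favor genes supported by several guides.

Don't divide by days, which would introduce a mismatch, and don't smooth away a broad trend, which could be real light biology. Set aside guides that have virtually vanished under both lamps. Then grow your strongest candidates separately at both intensities to get their actual growth rates.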